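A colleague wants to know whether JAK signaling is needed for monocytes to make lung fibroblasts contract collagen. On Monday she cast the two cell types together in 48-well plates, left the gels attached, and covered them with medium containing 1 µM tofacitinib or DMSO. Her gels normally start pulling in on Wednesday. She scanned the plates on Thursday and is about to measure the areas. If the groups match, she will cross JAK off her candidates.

Crossing JAK off could discard a pathway that contraction depends on. In these co-cultures, tofacitinib given at casting can leave contraction intact, although the same dose first given at 24 h largely prevents it.

She should cast drug-free gels and assign triplicates from each donor to vehicle, drug at 0 h, and drug at 24 h only. That last arm is her primary comparison. Additions go into the existing medium to preserve secreted factors, with matched vehicle in the other wells. Topping up from Monday onward may not substitute, because nobody knows whether early dosing fails through drug loss, adaptation or opposing effects on monocytes.

She also needs fibroblast-only gels, which should stay uncontracted, and an inhibition control given 5 µM SB-505124 at 0 h, since TGF-β receptor blockade works early but misses at 24 h.

At 72 h, she should calculate 100 × (uncontracted area − final area) / uncontracted area and compare paired donor means. The timing evidence is thin, so a negative calls for other addition times and confirmed phospho-STAT3 suppression in parallel gels.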